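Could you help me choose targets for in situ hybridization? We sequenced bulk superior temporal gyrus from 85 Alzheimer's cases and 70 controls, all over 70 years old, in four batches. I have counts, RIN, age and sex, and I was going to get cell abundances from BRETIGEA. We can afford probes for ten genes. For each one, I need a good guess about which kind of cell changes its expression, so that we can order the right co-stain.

Assigning genes to cells requires trustworthy abundances, and you will probably have only five. BRETIGEA also scores oligodendrocyte progenitors (OPCs), but their markers share very little signal in this tissue. An apparent OPC hit could waste a probe.

1. Find the median Pearson correlation between pairs of each type's leading 100 markers. Anticipate about 0.1 for OPCs and 0.4 to 0.8 elsewhere, without treating these as strict cutoffs.
2. Sample 50 of each type's leading 500 markers, or 25 of 250 for OPCs, and estimate abundance. Correlate the estimates from 100 repeats. If OPCs are incoherent and unstable, as expected, exclude them.
3. Estimate the remaining types by digital sorting, using median linear-scale marker expression.
4. Model expression on diagnosis, batch, RIN, age, sex and those fractions, without regressing anything out beforehand. Leave one fraction out as the reference if they sum to one.
5. Add diagnosis-by-abundance interactions on linear-scale expression, since adjustment alone cannot locate a change.
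6. Check candidates in an independent cohort before ordering. Expect only about one in ten, or fewer, to recur.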